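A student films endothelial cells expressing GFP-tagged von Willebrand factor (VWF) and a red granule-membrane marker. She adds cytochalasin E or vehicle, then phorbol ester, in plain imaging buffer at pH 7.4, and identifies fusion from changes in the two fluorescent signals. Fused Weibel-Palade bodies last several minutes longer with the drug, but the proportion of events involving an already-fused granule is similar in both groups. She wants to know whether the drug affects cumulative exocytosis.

**1. Most people would first compare the two proportions. When would that mislead?**

It would mislead if anti-VWF antibody were marking exit sites during stimulation. Antibody-trapped cargo combined with actin disruption greatly increases cumulative fusion, probably because clathrin-mediated retrieval stalls. Giving both groups antibody would not cancel that interaction.

**2. Does that concern apply to her recordings, and how should she proceed?**

It does not, because her signals come from expressed proteins and her buffer contains no antibody. She should divide cumulative events by all fusion events in each group, subtract the vehicle value from the drug value, and calculate a confidence interval across independent experiments. No extra labelling arms are needed. Her absolute values may fall below electron microscopy estimates, since emptied granules lose their VWF signal.

**3. Should the longer lifetimes make her doubt the result?**

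No, because staying open is insufficient to make granules fuse with each other. With cytochalasin alone, neighbouring sites can persist for minutes and stay separate. She can report prolonged opening without a detectable change in cumulative fusion, for these cells and this stimulus.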